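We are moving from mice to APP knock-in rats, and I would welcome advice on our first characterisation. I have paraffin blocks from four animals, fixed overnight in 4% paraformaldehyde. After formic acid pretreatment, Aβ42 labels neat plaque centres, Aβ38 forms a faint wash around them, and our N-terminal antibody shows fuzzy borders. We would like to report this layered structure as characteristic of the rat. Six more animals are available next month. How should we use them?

Neat Aβ42 with washed-out Aβ38, after paraformaldehyde and formic acid, is a pattern that preparation can create in knock-in mice. There, Bouin's fluid gives solid plaques, while Aβ42 looks similar regardless. That evidence is qualitative and does not cover rats, so use your next animals as a pilot.

Perfuse with saline and bisect each brain. Immediately put one side in paraformaldehyde and the other in about twenty volumes of Bouin's, made from 15 parts saturated aqueous picric acid, 5 parts 37% formaldehyde and 1 part glacial acetic acid. Remember that dry picric acid is explosive. Start with one day, slicing both sides alike so that the larger brain fixes through.

Embed them together, cut 6 µm sections, dewax, and give four minutes of 98% formic acid. Repeat your three stains with the microscope settings locked, and check cores with thioflavin S on neighbouring sections spared the acid.

If Bouin's removes the layering, do not call it a rat trait. If it persists in both, your claim is stronger. Until then, describe it as possibly artefactual.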